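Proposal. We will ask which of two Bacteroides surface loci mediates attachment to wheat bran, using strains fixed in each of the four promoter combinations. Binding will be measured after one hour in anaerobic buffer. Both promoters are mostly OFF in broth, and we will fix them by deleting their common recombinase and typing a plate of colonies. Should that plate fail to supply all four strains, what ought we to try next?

Review. The tempting fallback is another plate, but that draws again from the same source. Removing the means of change preserves a population's imbalance, and sampling its descendants again does nothing to correct it. Your deletants will tend to be doubly OFF, like the broth culture, and the doubly ON strain will probably be especially scarce. If it occurs at 0.5%, finding it with 95% confidence takes about 600 independent clones.

Any confirmed deletant from the first plate offers a better route. Restore its recombinase on a replicating shuttle plasmid, which can abolish the visible orientation bias. Stronger expression is a possible explanation, but remains untested as the cause. Check by PCR that selective growth has produced ample ON and OFF forms of both promoters. Next, passage independent cultures without the drug and identify sensitive colonies, in which plasmid loss should have locked new combinations. Type both promoters, verify that the recombinase gene is absent, and take several stable isolates of each combination into the binding assay.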